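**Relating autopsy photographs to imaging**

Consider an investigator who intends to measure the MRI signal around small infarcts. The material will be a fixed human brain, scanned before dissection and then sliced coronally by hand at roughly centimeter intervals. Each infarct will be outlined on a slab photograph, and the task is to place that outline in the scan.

The exposed face generally corresponds to a curved sheet within the MRI. Stretching a flat slice sideways cannot recover tissue lying ahead of or behind it. Rigid, affine and in-plane fits are therefore preliminary: complete every registration by adjusting through-plane and in-plane displacements in one optimization. Depth corrections sometimes reach 6.5 mm, which is not an upper limit.

Judge the result by superimposing gray-white contours over both hemispheres and the midline. A single fit typically serves. Where local disagreement survives, try registering the hemispheres individually, blending and inspecting again. Transfer the outlines once the contours agree.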